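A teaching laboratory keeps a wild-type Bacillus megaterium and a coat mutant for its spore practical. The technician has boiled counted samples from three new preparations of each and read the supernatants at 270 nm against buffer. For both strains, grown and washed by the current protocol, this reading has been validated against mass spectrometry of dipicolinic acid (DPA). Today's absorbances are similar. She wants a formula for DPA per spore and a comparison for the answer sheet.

**Start with the source of the signal.** Boiling releases DPA into the liquid, and pelleting removes the spores that would scatter light. Absorbances of dissolved substances add, so after blanking on buffer:

A270 = k × c + B.

Here c is DPA concentration, k is the calibration slope at the path length used, and B is absorbance from other material that came with the spores.

**Decide whether B matters.** One reading cannot determine two unknowns. In an uncharacterized mutant, a large B from substances such as nucleotides or proteins can conceal a very small c. Such a strain needs an unboiled aliquot from each preparation and confirmation by terbium fluorescence.

Here, however, both strains and the current protocol have been validated against an assay specific for DPA. That agreement establishes that B is small enough to neglect. The technician can use the readings she has, with c = A270 / k.

**Work through the calculation.**

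1. Obtain k from DPA standards read in the same buffer and at the same path length.
2. Make sure each sample lies within the linear range, diluting it if necessary.
3. Divide its absorbance by k and multiply by the dilution factor, D, to recover the extract concentration.
4. Multiply by the extract volume, V, to obtain the amount released.
5. Divide by the number of spores boiled, N.

Together these steps give:

DPA per spore = A270 × D × V / (k × N).

With k in absorbance units per µg/ml and V in ml, the answer is in µg per spore.

**Compare the strains.** Calculate a value for each preparation, then report each strain's mean and spread. When counts, volumes and dilutions match, those terms cancel, and the ratio of absorbances is the ratio of DPA contents. Similar readings per spore therefore belong on the answer sheet as similar DPA contents.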